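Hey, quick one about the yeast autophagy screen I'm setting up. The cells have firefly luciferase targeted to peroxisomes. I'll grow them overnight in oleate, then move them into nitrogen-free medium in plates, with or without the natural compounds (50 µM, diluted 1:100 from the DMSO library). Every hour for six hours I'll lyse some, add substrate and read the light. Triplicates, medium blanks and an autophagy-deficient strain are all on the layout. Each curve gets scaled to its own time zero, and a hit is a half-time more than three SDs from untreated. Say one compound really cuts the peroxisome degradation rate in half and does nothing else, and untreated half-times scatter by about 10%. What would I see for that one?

Halving a first-order degradation rate doubles the half-time, so I want to know whether anything else in the well could hide a change that large.

The compound brings 1% DMSO with it, which the untreated wells apparently lack. DMSO can affect membranes and stress responses, but yeast generally tolerate 1% well over six hours. To pull a doubled half-time below the cutoff of 1.3 times untreated, the solvent would have to speed degradation by more than 50%, which seems unlikely. I would still put 1% DMSO in the reference wells to remove any smaller offset.

Then I think about lysis and substrate. Natural products can inhibit luciferase or absorb its light, but this one is stipulated to do nothing else, and a constant proportional effect would cancel on scaling to time zero. Reporter delivered to the vacuole is degraded, so lysis should not restore its signal. Any decay unrelated to autophagy would compress the difference, but it would need to supply more than about half of the untreated loss to hide this hit. The autophagy-deficient strain would make that obvious.

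Finally, there is the six-hour window. If the untreated half-time is, for illustration, two hours, the compound gives four, leaving about 35% of the signal at six hours against about 13%. If untreated takes over three hours, the treated curve may never cross 50%, so I would fit the rate or score it as longer than six hours.

I would expect a clear hit. Its curve starts at the same normalised value and falls more slowly, lying between untreated cells and the autophagy-deficient strain. Its half-time should be about twice the untreated value, roughly ten SDs above the mean against a cutoff of three. An initial lag or some background decay would reduce that ratio somewhat, but it should still pass comfortably.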